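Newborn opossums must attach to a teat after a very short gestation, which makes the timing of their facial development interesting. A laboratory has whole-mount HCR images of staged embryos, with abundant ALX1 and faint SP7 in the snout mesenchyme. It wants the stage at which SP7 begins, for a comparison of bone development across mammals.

Most people would add probe and take the first glowing snout as onset. However, signal is roughly transcript abundance multiplied by local detection efficiency, so darkness can mean that either is low. Abundance is low at onset, and efficiency can be poor in intact, fixed facial mesenchyme. Extra probe guarantees no remedy, while staining elsewhere reflects another tissue's efficiency.

It follows that the preparation must change. Freeze snouts unfixed, cut serial sections, then fix and run HCR. Sample progressively younger embryos until signal disappears, and report the earliest stage consistently above no-probe background, naming the preparation.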